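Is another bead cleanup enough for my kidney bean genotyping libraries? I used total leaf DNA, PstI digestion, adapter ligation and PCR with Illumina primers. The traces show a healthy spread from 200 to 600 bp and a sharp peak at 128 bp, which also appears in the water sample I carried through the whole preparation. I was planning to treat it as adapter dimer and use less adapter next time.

Yes, go ahead. Total bean DNA can give a misleading short product, apparently by primers annealing partially to mitochondrial DNA, but that product runs near 90 bp and requires plant template. Yours forms in water, so it comes from reagents, and 128 bp fits amplified adapter dimer. Depleting organelles would not help. Repeat the cleanup at about 0.8 volumes of beads per volume of library, or gel-select 200 to 500 bp. Check that the peak has gone before sequencing, and titrate the adapters downward in your next preparation.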